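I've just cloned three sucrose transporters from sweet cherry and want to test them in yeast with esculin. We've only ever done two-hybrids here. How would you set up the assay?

I'd measure whole-cell uptake in a plate reader.

1. Put each full-length gene in an expression vector such as pDR196, since two-hybrid fusion vectors won't suit. Transform a ura3 strain such as BY4742, including empty vector and Arabidopsis SUC2 controls.
2. Grow three colonies each in glucose medium without uracil.
3. Resuspend about one OD600 unit in 200 µl of 1 mM esculin in 25 mM sodium phosphate, pH 4. Uptake needs the acidity.
4. Shake for an hour at 30°C, then wash twice and resuspend in cold buffer.
5. Read in black plates at 367 nm excitation and 454 nm emission, subtract blanks and divide by OD600.

Check your genes' clades, because SUT1 types usually carry esculin but others may not. Low-affinity SUT4 types can look inactive at 1 mM, so also try 8 mM at pH 5. Results vary between labs, so check against matched vector cells and confirm that 20 mM sucrose lowers uptake. Test any negatives for sucrose growth in SUSY7 yeast.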